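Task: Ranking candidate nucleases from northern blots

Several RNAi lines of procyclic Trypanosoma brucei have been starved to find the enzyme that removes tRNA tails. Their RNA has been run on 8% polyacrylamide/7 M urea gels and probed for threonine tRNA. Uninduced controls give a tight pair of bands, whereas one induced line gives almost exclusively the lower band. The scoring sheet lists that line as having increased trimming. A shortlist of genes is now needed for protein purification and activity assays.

Likely fault: The scores are reversed. In this system, threonine tRNA lacking CCA migrates more slowly than the intact form, despite its shorter length. A line retaining only the lower band may therefore be your best candidate.

Remedy: Identify the 3′ ends before discarding any gene. Deacylate control and knockdown RNA, then perform splinted adapter ligation that requires an entire CCA tail. Only intact tRNA should shift. If the lower band shifts, and sequencing and a starvation and refeeding series agree, rescore the unligated lanes as upper/(upper + lower). Prioritize knockdowns that reduce this fraction.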